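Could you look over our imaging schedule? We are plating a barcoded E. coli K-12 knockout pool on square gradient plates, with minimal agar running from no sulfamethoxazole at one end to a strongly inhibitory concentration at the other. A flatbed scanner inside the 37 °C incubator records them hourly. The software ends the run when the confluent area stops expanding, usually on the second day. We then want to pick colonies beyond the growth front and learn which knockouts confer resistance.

Turn off the automatic stop and reserve the scanner for at least seven days. Your software is timing the cells at the low-drug end. Beyond the front, as inside the zone around a drug spot, sulfonamide-resistant cells can stay partly inhibited and take days longer to form colonies. A two-day run could give you beautifully reproducible false negatives.

1. Pour matching gradients for the parent alone, and protect all plates from drying.
2. Save the 48-hour scan, treating bare agar beyond the front as undecided.
3. For each day, subtract the parent count from the library count over the same region. This matters because gradients flatten and spontaneous mutants appear.
4. Plan to pick on day seven, continuing if that difference is still rising. The week is a working estimate from spotted plates, so let your scans establish the endpoint for gradients.
5. Read the barcodes and shortlist genes represented by two or more separate colonies.
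6. Retest each at 1:500 with the parent for the same duration. Finding it in three or four of four colonies beyond the front is strong support.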